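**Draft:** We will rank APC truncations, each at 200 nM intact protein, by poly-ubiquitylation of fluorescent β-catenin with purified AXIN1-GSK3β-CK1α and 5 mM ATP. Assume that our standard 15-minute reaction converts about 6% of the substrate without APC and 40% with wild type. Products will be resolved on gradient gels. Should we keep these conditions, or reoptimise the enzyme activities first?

**Comments:** Unequal amounts of intact APC would be the usual worry, but you are matching them.

Enzymes running unrestrained can also squeeze differences against an upper limit. A similar ceiling, on bacterial burden, is probably why a feeble *Borrelia* mutant can equal its parent in immunodeficient mice given an ample dose. With APC, the squeeze arises when AXIN1 alone converts much of the substrate, and it calls for partial GSK3 inhibition with about 5 µM CHIR-99021. Your background, however, is low, your references lie over sixfold apart, and most substrate remains.

1. Keep the standard conditions, without inhibitor.
2. Run all variants and both references in three independent experiments.
3. Report each variant's gain over no APC as a fraction of the wild-type gain.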